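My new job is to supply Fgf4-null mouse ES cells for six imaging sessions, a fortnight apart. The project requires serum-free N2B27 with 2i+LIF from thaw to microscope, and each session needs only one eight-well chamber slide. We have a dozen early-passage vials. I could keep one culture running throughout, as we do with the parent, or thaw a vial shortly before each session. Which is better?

The options differ mainly in how long a mutant must live in defined medium. Coping for a few days says little about coping for months, since a growth defect can emerge late and then compound with every passage.

For Fgf4-null cells, long-term serum-free 2i+LIF can bring a severe drop in proliferation. I'd have guessed that inhibiting MEK made FGF4 irrelevant, but that doesn't protect them, and the explanation is unknown. A continuous culture could leave my last sessions short of cells. There is no established defect in brief serum-free use.

So I'll thaw for each session, keep the time in culture short and base seeding on actual counts. I'll also start a separate backup on fibronectin in 2i+LIF with 10% fetal bovine serum, which is how this mutant should be maintained whenever the project allows. If the medium rule is ever relaxed, I'll work from that stock, taking the serum away at least a day before imaging.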